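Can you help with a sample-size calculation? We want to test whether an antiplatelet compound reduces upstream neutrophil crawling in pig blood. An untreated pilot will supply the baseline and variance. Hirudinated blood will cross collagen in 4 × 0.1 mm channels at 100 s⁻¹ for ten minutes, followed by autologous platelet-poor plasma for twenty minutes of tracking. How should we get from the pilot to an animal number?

The calculation will inherit whatever your baseline measures, and yours is taken after the fluid feeding the target has been exchanged. If a response relies on continued feeding, that exchange can switch it off in controls, leaving an inhibitor nothing to inhibit.

Your plasma brings hardly any platelets, and thrombus growth is probably what keeps the attractant coming. The pilot could show almost no bias, implying an enormous study or making an active compound seem useless.

Human neutrophils crawl upstream during whole-blood perfusion, but lose speed and direction after buffer washout. Plasma cannot be assumed to prevent this, although for pigs the problem remains a suspicion. Run the pilot with directly labelled whole blood at 40 µL/min for all thirty minutes, loading 1.2 mL plus dead volume. A paired plasma channel should reveal whether the exchange matters. If the whole-blood runs show upstream bias, calculate your sample size from their animal-to-animal variation, and keep blood flowing in both arms of the study.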